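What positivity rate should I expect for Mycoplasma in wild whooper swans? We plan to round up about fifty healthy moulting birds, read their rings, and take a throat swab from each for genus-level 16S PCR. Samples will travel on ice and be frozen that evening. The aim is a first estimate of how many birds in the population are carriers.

You are fixing the sampling site before knowing where the organism lives in your host. Bacteria of one genus can occupy different tissues in different animals, and when the swab goes to the wrong one, the rate comes out low however widespread carriage may be.

For swans I can't give you a number, only a reason for suspicion. They are close relatives of geese, whose mycoplasmas are associated with the cloaca and reproductive tract. If swans are similar, your throat swabs will be mostly negative and you will mistakenly call carriage rare. Kinship doesn't prove this, and in chickens M. synoviae is much easier to find in the trachea.

In apparently healthy wild geese, the cloaca is the place to swab. The limited evidence suggests around three quarters are positive there and only a few percent in the throat, so don't assume that cloacal carriage requires a farm or an outbreak.

For your birds, seek permission to sample both sites, using separate tubes. For the cloaca, slide a sterile synthetic swab 1–2 cm into the vent and rotate it against the lining. Use PCR-compatible medium, freeze at −20 °C or lower, and add an internal amplification control. Report each site separately, and count the swans positive at just one. If they follow the goose pattern, cloaca-only positives should clearly outnumber throat-only ones, and later surveys should use the cloaca.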